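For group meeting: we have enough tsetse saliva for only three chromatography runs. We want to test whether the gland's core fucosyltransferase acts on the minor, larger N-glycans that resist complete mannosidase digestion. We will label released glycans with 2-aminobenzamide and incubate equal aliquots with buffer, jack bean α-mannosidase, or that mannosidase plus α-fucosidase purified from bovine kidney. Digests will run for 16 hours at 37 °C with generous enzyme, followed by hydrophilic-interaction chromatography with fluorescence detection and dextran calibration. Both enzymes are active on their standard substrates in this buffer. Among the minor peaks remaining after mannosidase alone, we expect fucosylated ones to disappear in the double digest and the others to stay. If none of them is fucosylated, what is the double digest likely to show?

The first step is to ask why a larger, unfucosylated glycan would resist mannosidase. Jack bean mannosidase removes exposed α-mannose, so a likely reason is a capped arm, and in an insect the cap is plausibly β-linked GlcNAc. Such a peak will stay only as long as its cap does.

The 2-aminobenzamide label changes retention, but does so equally in all three aliquots. Buffer and incubation effects are also shared, and any side activity of the mannosidase is already present in the single digest. The fucosidase preparation, however, enters only the last tube. Bovine kidney is rich in lysosomal glycosidases, including β-N-acetylhexosaminidase, which can accompany fucosidase through purification. Its level in this lot is unknown, and activity on a standard fucoside says nothing about its absence. With generous enzyme, 16 hours and very little substrate, a trace could be enough.

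Removing the GlcNAc would expose mannose to the mannosidase in the same tube. The glycan would then be trimmed towards ManGlcNAc₂ and merge with the large peak produced from the ordinary mannose glycans. The minor peak would vanish without ever having carried fucose.

Dextran calibration could help, since loss of core fucose alone should give a product roughly half a glucose unit earlier. But further trimming would erase that product too, sending fucosylated and unfucosylated glycans to the same place, with no saliva left to distinguish them.

Thus, even if none is fucosylated, GlcNAc-capped peaks may well shrink or disappear, mimicking the expected positive result. The three runs should use a recombinant fucosidase active on core fucose instead. Before any saliva is committed, the full 16-hour double digest should be shown to leave a labelled, unfucosylated, GlcNAc-terminated standard intact.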